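An arginine sits in the pocket with which the kinase Fes holds phosphorylated partners. Replacing it stops binding and lowers activity, but possibly also damages a surface that activates the enzyme, making binding seem more essential than it is.

Similarly, swapping a bacterial kinase's tail tyrosines for phenylalanine prevents their phosphorylation, but probably also separates subunits. Polysaccharide output falls, wrongly suggesting that it needs phosphorylation. Both edits seem to reach beyond their purpose.

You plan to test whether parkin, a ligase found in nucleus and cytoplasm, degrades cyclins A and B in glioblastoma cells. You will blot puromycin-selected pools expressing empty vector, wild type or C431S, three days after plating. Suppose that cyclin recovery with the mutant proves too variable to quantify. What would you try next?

This design also relies on an edit being selective.

| Edit | Intended loss | Additional loss |
|---|---|---|
| Fes pocket | Binding | Activating contact, possibly |
| Kinase tail | Phosphorylation | Subunit contact, probably |
| Parkin C431S | Ubiquitination | Cyclin mRNA repression |

Even perfectly consistent recovery could therefore disguise repression as degradation. Switching to the untested C431A would probably repeat the mistake.

Separate the functions by compartment instead. Attach an N-terminal nuclear export signal to catalytically normal parkin, check its location by fractionation, and adjust wild type to the same abundance. Measure transcripts alongside proteins. Cyclin A should recover at both levels, indicating transcriptional control. Cyclin B should recover only as mRNA, suggesting additional degradation, which you should confirm by measuring its half-life.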